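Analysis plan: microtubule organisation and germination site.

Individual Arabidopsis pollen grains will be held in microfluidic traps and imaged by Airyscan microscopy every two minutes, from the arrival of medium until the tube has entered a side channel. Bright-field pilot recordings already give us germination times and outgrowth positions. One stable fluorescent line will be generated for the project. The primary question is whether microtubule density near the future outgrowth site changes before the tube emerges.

Density will be measured using LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain that labels grains and tubes. Tubulin fusions remain largely diffuse in grains, even when natively expressed in the matching mutant, so they would provide no filaments to segment. EB1 fusions are also unsuitable.

We will accept a homozygous, moderately expressing line only if it shows filaments at both stages and normal germination, growth and fertility. Because marker performance varies among laboratories, we will first compare both stages with anti-β-tubulin-stained wild-type pollen and exclude lines showing excess bundling.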